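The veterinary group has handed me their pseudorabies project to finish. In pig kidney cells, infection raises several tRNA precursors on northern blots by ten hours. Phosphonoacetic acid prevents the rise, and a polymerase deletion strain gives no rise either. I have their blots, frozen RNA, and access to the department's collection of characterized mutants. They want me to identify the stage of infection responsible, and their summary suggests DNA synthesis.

Both negative results come from cells left with only the incoming genomes, so both probably have far less viral RNA. I cannot yet tell a need for DNA synthesis from a need for plentiful transcription.

I need a strain that stalls for another reason and keeps transcribing. ICP4 mutants serve this purpose in HSV-1, where tRNA induction can occur without replication. The pseudorabies counterpart is IE180, so I will look for an existing mutant. However, this virus has a different immediate-early program, and losing IE180 may leave it nearly silent. I must measure each candidate's output.

For mock, wild type, both blocks, and each candidate, I will measure genomes and score precursor and mature tRNA separately. I will spike equal amounts of total RNA before ribosomal depletion, verify steady rRNA, and compute (viral reads / spike-in reads) × 1,000,000. Unequal host shutoff would distort library fractions.

One nonreplicating inducer, confirmed with a second assay, would rule out a strict requirement. If all candidates fail and all transcribe weakly, I will report the stage as unresolved.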